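A hasty reader might decide that simulated grid cells, models of the brain's navigation neurons, lack the doughnut-shaped activity pattern of real ones. Yet the verdict depends on which moments are analysed. Choosing the busiest favours recordings, probably because it mostly collects noise in simple simulations. Choosing randomly favours those simulations.

Enzyme hunters can be similarly misled. New RNA-making enzymes are commonly screened in the mildly alkaline buffer of the standard enzyme, T7 polymerase. Some work best in mild acid, and so look feeble. In both fields, identical treatment leaves one contestant further from its best.

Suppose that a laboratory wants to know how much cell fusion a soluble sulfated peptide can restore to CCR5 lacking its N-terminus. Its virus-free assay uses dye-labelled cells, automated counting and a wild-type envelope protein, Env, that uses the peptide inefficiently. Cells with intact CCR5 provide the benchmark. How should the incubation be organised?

The two receptors are the contestants, and the incubation is their sampling rule or buffer. Adopt the intact receptor's routine and the shortened one will look less repairable than it is, possibly severalfold.

The analogies cannot supply the right schedule, and here timing matters as well as a setting. The peptide binds quickly, but the subsequent engagement of truncated CCR5 appears to take hours and to require it. Waiting without peptide achieves nothing.

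Add it at 200 μM when the cells meet. Hold them for two hours as warm as possible without fusion, about 27°C, reserving 18°C for intact CCR5. Then give both two hours at 37°C, without washing, and count fused cells.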